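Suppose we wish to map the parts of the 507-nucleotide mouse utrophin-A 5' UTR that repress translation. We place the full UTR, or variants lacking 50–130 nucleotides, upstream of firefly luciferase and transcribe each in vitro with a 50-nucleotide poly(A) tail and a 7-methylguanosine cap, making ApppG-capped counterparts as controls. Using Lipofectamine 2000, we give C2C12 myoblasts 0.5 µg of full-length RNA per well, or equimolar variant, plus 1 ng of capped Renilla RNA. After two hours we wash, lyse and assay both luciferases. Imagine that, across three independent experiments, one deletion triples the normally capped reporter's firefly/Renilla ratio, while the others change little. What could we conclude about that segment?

Firefly light reports the enzyme accumulated over two hours, which depends on how much RNA reaches the cytosol, how long it survives and how efficiently it is translated. Equimolar dosing and co-delivered Renilla largely account for delivery.

If the segment had no effect on translation, could its removal triple the signal by stabilising the RNA? Even with immediate delivery and a perfectly stable variant, the full-length RNA would need a half-life of roughly 30 minutes, and gradual delivery would require a shorter one still. Capped, polyadenylated reporters generally function for hours, so decay is an unlikely explanation in so short an assay.

The deletion might instead create a route for cap-independent initiation. The ApppG counterpart would then gain enough absolute activity to explain much of the increase. Such RNAs usually give only a small fraction of the normally capped signal, so this is also unlikely, and the planned controls would expose it.

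The reasonable conclusion is that the segment contributes to translational repression in C2C12 myoblasts, with its removal giving about threefold relief, through cap-dependent initiation provided the ApppG signal stays low. The result does not establish that the segment represses on its own, or whether it acts through structure, an upstream reading frame or a bound factor.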